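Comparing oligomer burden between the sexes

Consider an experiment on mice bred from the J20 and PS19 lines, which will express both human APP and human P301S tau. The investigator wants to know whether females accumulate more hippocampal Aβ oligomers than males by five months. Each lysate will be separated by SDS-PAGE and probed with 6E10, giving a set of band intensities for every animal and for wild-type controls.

The comparison should rest on separately measured bands, with any near 55 kDa excluded. The PS19 parent line, which lacks human APP, itself gives a hippocampal band at this position. Whether the cross does so is not established, but absence from wild-type lanes is clearly insufficient to mark a band as Aβ. Recognition of human tau by 6E10 is the favored explanation, with detection of mouse IgG by the secondary still possible. Exclusion is safe under either, although it may remove some authentic oligomer.

An investigator who needs the band should obtain PS19 hippocampus of matching age and extraction. Equal amounts of experimental, PS19 and wild-type lysate go on duplicate blots, one processed without 6E10, and both receive the same exposure. This reveals which antibody is responsible, but not which protein. Signal without the primary is followed up by IgG depletion and a repeat blot. Primary-dependent signal in PS19 lysate is followed up by tau immunodepletion against a mock. Blank controls still leave APP fragments as candidates, so the band joins the total only after an end-specific antibody confirms Aβ.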